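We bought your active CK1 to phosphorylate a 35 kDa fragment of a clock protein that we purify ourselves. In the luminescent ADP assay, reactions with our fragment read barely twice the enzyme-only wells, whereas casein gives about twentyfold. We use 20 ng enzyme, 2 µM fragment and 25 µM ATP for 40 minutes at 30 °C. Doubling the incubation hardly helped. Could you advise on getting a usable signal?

The most likely limit is the amount of fragment. At 2 µM, one phosphate per molecule converts only 8% of your ATP, and a longer incubation cannot help once the sites are used up. Casein is usually supplied at a much higher concentration of sites, and its signal shows that the enzyme and detection are working.

1. Titrate the fragment from 2 to 20 µM, as solubility allows, with matching fragment-only wells to reveal any contaminating ATPase. A signal that rises in proportion supports this explanation.
2. Lower ATP to 10 µM and try 5, 10 and 20 ng of enzyme. This reduces background from the ATP and from autophosphorylation. Use ultrapure ATP and an ADP standard curve to calculate phosphates per fragment.
3. If that comes out well below one, consider priming. CK1 prefers sites with a phosphate three residues upstream, which bacterially expressed protein lacks. Try a priming kinase, removed before the assay, or a primed peptide. Also check that your fragment retains any CK1 docking region, as PER proteins need.
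4. Add your fragment to a casein reaction, and separately its storage buffer. If the buffer suppresses the signal, desalt into kinase buffer, since salt and EDTA inhibit CK1.

If you cannot concentrate the fragment, a Phos-tag gel or radiolabelled ATP will detect phosphorylation well at 2 µM.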